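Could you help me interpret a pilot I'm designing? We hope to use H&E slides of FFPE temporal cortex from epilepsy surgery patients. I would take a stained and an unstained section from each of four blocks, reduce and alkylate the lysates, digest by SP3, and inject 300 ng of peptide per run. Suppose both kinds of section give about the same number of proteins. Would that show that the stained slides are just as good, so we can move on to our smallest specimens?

No, because you would see matching counts even with a severe loss. Taking 300 ng from every digest removes the evidence of how much each one contained. In your proposed order, H&E-stained FFPE brain gives up to 80% less peptide than unstained tissue, and the profiles sort by stain instead of by patient. Your smallest specimens might not fill even one injection.

The cure is to wash the proteins on the beads before reducing and alkylating them. Build the pilot around that change, with yield as its main readout.

First, match each pair of sections for area and thickness, extract them in SDS/Tris, and halve every lysate.

Second, take one half through your present procedure, using DTT and iodoacetamide in the lysate and binding in acetonitrile.

Third, bind and wash the other half straight away, then suspend the beads in digestion buffer. Reasonable initial conditions are 45 minutes in 10 mM DTT at 50 °C, then 45 minutes in 20 mM iodoacetamide at 22 °C, away from light.

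Fourth, digest both halves identically with trypsin. Assay the peptides before normalizing anything, and multiply concentration by volume to get the total from each equal portion of tissue.

Fifth, compare stained with unstained within each order. Expect a deficit in your present order that closes when washing comes first. If neither shows a deficit, your present order is costing you no yield. If both do, there may be a loss that reordering cannot repair, or dye may be skewing the assay. Add a known amount of peptide standard to each digest to see whether it reads correctly.

When the washed-first halves show about equal yields, use that order for your small specimens.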